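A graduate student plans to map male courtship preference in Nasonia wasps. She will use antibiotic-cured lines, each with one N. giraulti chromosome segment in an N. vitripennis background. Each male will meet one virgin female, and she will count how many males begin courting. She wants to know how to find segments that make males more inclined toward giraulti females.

Question 1. What might she miss by offering only females of the two species?

Answer. She might miss a line whose preference has moved but which still refuses giraulti. This happens in Drosophila hybrids with a simulans X and one melanogaster X segment. In wasps it is a possibility to check.

Question 2. How should she select the females?

Answer. She should try segment-free males and several lines with giraulti, F1 and vitripennis females on the same days, using the F1's own giraulti parent strain. Appreciable giraulti courtship means keeping giraulti females. Courtship of neither giraulti nor F1 is inconclusive. Almost none toward giraulti but some toward F1 calls for F1 and vitripennis targets, provided males with the whole donor chromosome favor F1 and segment-free males favor vitripennis.

Question 3. If she adopts F1 females, what counts as a candidate?

Answer. A candidate courts F1 more often than vitripennis females, after correction for the number of lines tested. Merely courting less than controls could reflect general sluggishness. She should compare targets within each line, then retest candidate regions with independent, overlapping segments.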